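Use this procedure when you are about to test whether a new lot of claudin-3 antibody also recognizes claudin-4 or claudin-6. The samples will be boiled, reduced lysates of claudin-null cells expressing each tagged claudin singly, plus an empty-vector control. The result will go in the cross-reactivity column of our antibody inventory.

Transfected controls can mislead when they are used to locate an endogenous claudin, which may run at a very different mass. Here every claudin is introduced by you, and the question is only which ones the antibody recognizes. The panel answers that directly.

1. Load 20 μg of each lysate on duplicate gels, so that both antibodies see equivalent samples.
2. Include the empty-vector lysate on each gel, because it shows the background of cells without claudins.
3. Transfer and probe one membrane for the tag. This shows that each construct is expressed, which makes a blank test lane meaningful.
4. Probe the other with the new lot at its working dilution, since cross-reactivity depends on concentration.
5. Image without saturation and compare each lane with the empty-vector lane. A band matching the tagged protein indicates recognition.
6. Enter any recognition of claudin-4 or claudin-6 in the inventory. If all three are well expressed and only claudin-3 is detected, record that the lot does not cross-react with the other two on immunoblots.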